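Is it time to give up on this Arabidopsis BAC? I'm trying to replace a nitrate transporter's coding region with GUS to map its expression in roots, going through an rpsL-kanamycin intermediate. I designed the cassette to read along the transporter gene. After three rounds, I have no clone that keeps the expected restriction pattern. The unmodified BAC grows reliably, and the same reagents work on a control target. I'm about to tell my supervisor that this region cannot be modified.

That verdict would blame the region when you have tested only one cassette orientation. A cassette that is self-driven and eventually discarded can still prevent recovery of a stable BAC when facing one way. Reversal solves this at human transthyretin, though one locus is no guarantee for yours.

Exchange the cassette-annealing portions of your two primers, leaving the homology arms unchanged. Screen both new junctions, then retransform and check that the digest and streptomycin sensitivity survive regrowth. Keep GUS aligned with the transporter. At your next untested locus, build both orientations from the outset.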